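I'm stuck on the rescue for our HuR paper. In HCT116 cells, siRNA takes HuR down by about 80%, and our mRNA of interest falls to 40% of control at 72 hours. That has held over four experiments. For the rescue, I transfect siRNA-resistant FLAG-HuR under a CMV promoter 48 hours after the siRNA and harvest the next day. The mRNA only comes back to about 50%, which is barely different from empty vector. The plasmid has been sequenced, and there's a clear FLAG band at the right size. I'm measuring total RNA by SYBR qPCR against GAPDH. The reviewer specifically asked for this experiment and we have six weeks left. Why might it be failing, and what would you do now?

My best bet is that the rescue comes too late. FLAG-HuR is only abundant for part of that last day, and your mRNA still has to reaccumulate. I would address these in order:

1. Express HuR before the mRNA falls. Transfect the plasmid a day before the siRNA, or together with it, and keep the 72-hour harvest.
2. Too few cells may receive plasmid, even with a clear band. Check FLAG immunofluorescence this week. If only 20% are positive, complete rescue in those cells gives just 52% overall. Sort for cotransfected GFP if coverage is low.
3. The dose or tag may impair function. Blot for HuR, titrate 0.1 to 1 µg plasmid per six-well toward endogenous levels, and try untagged HuR if needed.
4. The effect may be off-target, however reproducible. Order two independent siRNAs now and see whether they lower your mRNA.

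I would also start lentiviral FLAG-HuR and empty-vector pools today, ideally doxycycline-inducible, since these fix both timing and coverage. Allow three weeks for cloning and selection, then two for three replicates, testing control and HuR siRNA in both pools. Add a second reference gene.

If rescue still fails but independent siRNAs agree, report that to the reviewer with HuR RIP-qPCR and mRNA half-life data. If they disagree despite equal knockdown, revisit the claim.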